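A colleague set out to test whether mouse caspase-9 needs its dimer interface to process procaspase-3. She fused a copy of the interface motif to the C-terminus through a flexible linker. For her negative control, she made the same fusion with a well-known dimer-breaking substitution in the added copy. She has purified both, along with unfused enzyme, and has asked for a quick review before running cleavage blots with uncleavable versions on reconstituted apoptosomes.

She should replace that control with a scrambled tail, keeping composition and linker but moving the key contacts out of register. The substitution damages both halves of a dimer, whereas a mutant tail meets an intact site at high local concentration and can still inhibit completely. Nor can she count on the more strongly dimerizing uncleavable enzyme to displace it, since that form may grip the tail harder. Evidence for scrambles is limited, so she should confirm that hers matches equally concentrated unfused enzyme in the exact apoptosome reaction, while the native tail inhibits.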